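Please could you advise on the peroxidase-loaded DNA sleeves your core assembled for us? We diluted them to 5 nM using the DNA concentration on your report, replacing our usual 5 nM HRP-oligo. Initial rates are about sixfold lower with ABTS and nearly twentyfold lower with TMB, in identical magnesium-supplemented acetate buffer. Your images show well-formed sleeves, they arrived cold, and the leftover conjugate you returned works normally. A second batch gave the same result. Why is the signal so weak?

Most likely, 5 nM of sleeves simply delivers much less activity than 5 nM free HRP-oligo, which can happen even with well-formed tubes. A DNA measurement counts empty sleeves and any residual staples, and good images do not establish enzyme occupancy. That would lower both rates equally, though, so the extra threefold loss with TMB needs another cause. The sleeve may restrict substrate access, lower the local pH or exclude hydrophobic TMB. TMB and its blue product can also carry positive charge in acidic buffer and associate with DNA, whereas ABTS is negative. These mechanisms are uncertain, and HRP can be faster in other enclosures and buffers, so check what applies to yours. Repeatable results and an active conjugate make shipping damage or bad enzyme unlikely.

You can separate the main causes on one plate, using both substrates. Compare free HRP-oligo, HRP-oligo mixed with empty sleeves lacking capture strands (or equal mass of plain DNA), loaded sleeves, and digested loaded sleeves. Digest with DNase I for 30 to 60 minutes at 37 °C, near pH 7.5 with magnesium and calcium, and confirm on a gel. Treat free conjugate identically as your standard, then dilute everything into acetate.

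If digested sleeves remain about sixfold low, there is too little active enzyme, and the standard curve tells you how much you have. If digestion restores activity and added DNA suppresses the free conjugate, the DNA is interfering with the assay. Recovery without suppression by added DNA points to the enclosure itself, which calls for a wider sleeve or attachment nearer its mouth.

For low loading, we should first check the reported concentration against a scaffold standard on a gel. We could then reload with about fivefold excess conjugate per site, overnight at room temperature, and repurify. If the design has only one capture strand, we should add several, which can help even with room for just one enzyme. Fluorescently labelled conjugate would let us measure loading independently of activity.

Meanwhile, use ABTS if you can, and match samples by the measured rate of intact sleeves for each substrate. Your ratios suggest about 30 nM for ABTS and 100 nM for TMB, so confirm those with a short dilution series. Extra substrate is unlikely to close the gap. Use low-binding tubes and dilute into acetate just before reading, since prolonged acidity can damage the assembly.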